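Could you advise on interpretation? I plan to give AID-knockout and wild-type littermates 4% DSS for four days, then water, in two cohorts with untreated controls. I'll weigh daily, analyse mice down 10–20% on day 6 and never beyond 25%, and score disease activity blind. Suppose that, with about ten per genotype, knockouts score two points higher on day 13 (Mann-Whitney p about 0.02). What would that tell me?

I'll start with what the score responds to, which is usually weight loss, stool consistency and bleeding. By day 13, nine days after DSS withdrawal, it mostly reflects how well the illness has resolved. If AID made no difference, I would expect littermates with similar day 6 losses to have similar scores.

Could the weight window manufacture a gap? The same rule applies to both genotypes, so if they respond alike, it trims the same distribution twice and creates no systematic difference. To mislead, it would have to retain quite different subsets, such as the hardiest knockouts and the frailest wild types. That requires a substantial genotype effect already, and it should show in the exclusion counts and day 6 weights. Removing mice that pass 25% would most likely shrink the gap if knockouts fare worse. I would report exclusions by genotype and plot all the animals, but selection is an unlikely source of two points.

Could knockouts score higher without any injury? They lack class-switched, hypermutated antibodies, including IgA, and can have altered gut flora. However, two points would mean noticeable weight loss, loose stool or bleeding, which the untreated knockouts would reveal. Using littermates also limits inherited differences in flora, and any changes caused by losing AID are part of the genotype's effect.

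I would take the result as reasonable evidence that AID-deficient mice recover more slowly or less completely from DSS colitis, among animals with comparable, moderate early weight loss. That assumes the untreated groups score alike and both cohorts point the same way. The size of the effect would be approximate, and it would not tell me whether antibodies, microbiota or an epithelial role of AID is responsible. Day 13 colon histology would show whether the lingering symptoms reflect delayed mucosal repair.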